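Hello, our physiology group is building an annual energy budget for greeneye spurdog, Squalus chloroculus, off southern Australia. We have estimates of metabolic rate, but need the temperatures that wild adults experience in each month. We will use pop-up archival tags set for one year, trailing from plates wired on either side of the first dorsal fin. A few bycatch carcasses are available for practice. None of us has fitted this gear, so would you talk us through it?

Begin with those carcasses, because you need to locate the cartilage at the foot of the first dorsal spine. Putting your front wire through it offers the best prospect of sampling every month. The easier route, through muscle near the back of the fin, can fail in the common spurdog because the wires gradually migrate out. Tags are then lost after six to seven months or so, which would leave whole seasons out of your budget.

**In the laboratory.** Dissect a specimen close to tagging size and confirm that a needle can cross the cartilage without striking the hard spine or the vertebrae below. I cannot give you a depth, as none has been determined. Make up kits of two plastic plates, approximately 45 × 10 × 2 mm, with 3 mm silicone underlays, 0.8 mm stainless steel wire and a 1 mm braided nylon harness.

**At sea.** Using the spine at the front of the fin as your guide, place a pad and plate on each side below the fin so that the front holes overlie the spine's base. Press a hollow needle through the cartilage at the very start of the spine and out of the far flank. Cartilage resists more than muscle, so expect a firmer push. One hole spacing tailward, put a parallel needle through the muscle beneath the fin. Bring the wires across and fasten both plates. Adjust the harness until the tag rides clear of the fin, leaving no excess to invite entanglement.

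**After release.** Log whether each shortened deployment reflects shedding, recapture, a failed sensor or a constant-depth trigger, which may signal mortality. Retrieve tags wherever practical. Plates and harness on an early arrival suggest that the wires tore free, and recaptured fish will show whether wires are moving.

Treat this as a first attempt in your species. The placement has only a narrow basis in large, pregnant common spurdog, and none in smaller animals or past twelve months. Even if all is well at half a year, wait for the full term before trusting it.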